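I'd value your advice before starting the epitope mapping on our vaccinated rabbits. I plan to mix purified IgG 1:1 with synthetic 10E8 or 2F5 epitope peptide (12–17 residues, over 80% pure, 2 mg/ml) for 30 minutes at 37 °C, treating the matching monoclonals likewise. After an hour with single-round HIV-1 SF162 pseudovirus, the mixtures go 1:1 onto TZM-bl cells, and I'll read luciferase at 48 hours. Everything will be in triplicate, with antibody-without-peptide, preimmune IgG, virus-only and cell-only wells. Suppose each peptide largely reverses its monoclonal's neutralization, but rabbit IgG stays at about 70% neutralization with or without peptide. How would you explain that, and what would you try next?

My first thought is that this is a lot of peptide, still a few hundred micrograms per millilitre on the cells, and you have no peptide-only wells. If it harmed the cells or blocked entry, low luciferase could look like continuing neutralization even after the antibody had been competed away. But your monoclonal wells contain the same peptides at the same concentration, and their signal largely returns. That couldn't happen if peptide alone were suppressing infection by anything near 70%, so I'd let that explanation go.

Those wells also show that the peptides can compete under your conditions. Could the rabbit antibodies simply outnumber them? Hardly, since 2 mg/ml is roughly 1 mM, far above any plausible concentration of epitope-specific IgG. And 70% is below the assay's ceiling, so removing a major share of the activity should show.

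Provided preimmune IgG is inactive, you have vaccine-induced neutralization that these peptides don't absorb. It could target another part of Env, or a membrane-dependent or conformational form of this region that short peptides don't reproduce.

I'd next deplete or compete with the whole immunogen, then use a longer membrane-proximal peptide in liposomes and pseudoviruses with substitutions in the two epitopes. If your immunogen includes gp120, try V3 peptide early, because SF162 is very sensitive to V3 antibodies. My reading would be that most of the neutralization is not directed at the linear 10E8 or 2F5 epitopes as these peptides present them.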